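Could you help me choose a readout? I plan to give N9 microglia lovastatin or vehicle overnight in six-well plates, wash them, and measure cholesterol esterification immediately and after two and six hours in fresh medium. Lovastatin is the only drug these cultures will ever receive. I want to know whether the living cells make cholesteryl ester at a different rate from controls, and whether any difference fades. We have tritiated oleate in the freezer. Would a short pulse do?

Yes, use the pulse. The case that calls for something else is timing enzyme recovery after removing the ACAT1 inhibitor K-604. N9 cells then esterify oleate well above vehicle, so the enzyme has to be followed in lysates reconstituted into mixed micelles. Your only drug, however, inhibits HMG-CoA reductase. There is no ACAT blockade to rebound from, and any change in the cholesterol reaching ACAT is part of what you want to measure.

Here is how I would run it.

1. Seed triplicate wells for each treatment and time at equal density. Keep the medium, serum lot and solvent concentration the same throughout, since cholesterol supply strongly affects esterification.
2. Complex the tritiated oleate to fatty-acid-free BSA, making one batch for the whole experiment.
3. After the overnight treatment, wash all wells the same way and add warm, drug-free medium.
4. At zero, two or six hours, add equal amounts of label to the treated wells and their controls. Incubate for 30 minutes at 37°C, staggering additions so that every pulse lasts equally long.
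5. Put the plates on ice and rinse with cold PBS. Include a well stopped immediately after adding label as your blank.
6. Extract the monolayers with hexane:isopropanol (3:2). Dissolve the remaining cell material in 0.2 M NaOH and measure its protein.
7. Dry the extracts and run them on silica TLC in hexane:diethyl ether:acetic acid (80:20:1) beside a cholesteryl oleate standard. Scrape and count the matching band.
8. Subtract the blank, divide by protein and pulse length, and express each treated value as a percentage of vehicle at the same time.

Repeat on three separate days, and report those percentages directly as the effect of lovastatin on esterification in living cells.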